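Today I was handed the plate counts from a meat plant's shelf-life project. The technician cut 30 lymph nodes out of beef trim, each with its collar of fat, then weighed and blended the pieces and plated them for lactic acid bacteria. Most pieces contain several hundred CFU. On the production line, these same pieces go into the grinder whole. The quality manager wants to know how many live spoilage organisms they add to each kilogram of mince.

Discounting these counts as inflated by bacteria outside the node would understate what goes into the mince. I do think of that problem whenever I see a few hundred colonies from a blended node, because the capsule and attached lymphatics can supply that many. If someone were claiming that bacteria had penetrated the lymphoid tissue, I would want whole stained sections scored by compartment as well as plates.

But the grinder takes the whole piece, fat and capsule included, and that is just what the technician blended. Every live organism ends up in the product wherever it started, so I can use the counts as they stand.

I will correct for dilution and the fraction plated to get CFU per piece. Then I will multiply the arithmetic mean by the number of pieces per batch and divide by batch mass in kilograms. A geometric mean would underweight the occasional heavily loaded piece. I still need the two batch figures from the plant, and I will bootstrap the 30 values for an interval.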